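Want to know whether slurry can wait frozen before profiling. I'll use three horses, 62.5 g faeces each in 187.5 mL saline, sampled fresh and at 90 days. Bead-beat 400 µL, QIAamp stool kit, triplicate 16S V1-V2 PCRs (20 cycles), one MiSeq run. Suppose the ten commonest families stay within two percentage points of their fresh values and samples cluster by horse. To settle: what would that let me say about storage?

Let's start with what goes into the tube. Our slurry is about a quarter faeces, so 400 µL carries around 100 mg, or roughly a billion to ten billion bacteria. Could DNA from the kit or PCR reagents make fresh and frozen samples look alike? That background might be a hundred to ten thousand 16S copies per extraction. Even if we recover only a tenth of the faecal DNA, we would need upwards of a million contaminating copies to reach one percent of reads. With this much template and only 20 cycles, we can dismiss it.

Now let's follow the cells into the freezer. In plain saline, ice and concentrated salt may kill many of them, but DNA lasts much longer than viability. Nucleases barely act while the slurry is solidly frozen, so their main opportunity is the thaw. If we mix and bead-beat whole slurry promptly, we collect DNA from living, dead and burst cells alike. That suits profiling, and any large selective loss would appear in our comparison with fresh.

How much change could our yardstick hide? Two points on a family at 25% is less than a tenth of its abundance, whereas on a family at 2% it could be a doubling. Clustering by horse tells us that storage moves the profile less than these horses differ from each other, which leaves room for small, consistent shifts.

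So we could say that, for these three horses, freezing saline slurry for 90 days at the temperature tested preserved the dominant family-level 16S profile to within two percentage points and kept the animals distinguishable. That supports letting slurry wait frozen before this kind of profiling, with the same thawing and extraction. The claim would not extend to rare taxa, absolute abundance or survival of the bacteria.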